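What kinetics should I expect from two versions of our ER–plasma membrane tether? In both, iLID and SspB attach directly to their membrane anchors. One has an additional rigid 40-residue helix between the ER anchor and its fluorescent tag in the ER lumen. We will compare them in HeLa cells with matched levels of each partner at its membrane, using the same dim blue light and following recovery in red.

Unequal expression would ordinarily be the first concern, but you have matched it. The added helix catches the eye because lengthening the members of a many-link junction can alter the whole junction's behavior, probably by allowing more to connect. When rigid spacers lengthen the bridge between these membranes, contacts form faster, grow larger, recede more slowly and retain a higher plateau, against the prediction from effective concentration.

For that to happen, the extra length must lie between a membrane and its binding partner. Your helix, about 6 nm long, is inside the ER, so both versions have the same spacer-free reach across the cytosol. Expect similar curves, with half-times of roughly 1.5 minutes for formation and six minutes for recovery, and run both on your usual acquisition schedule.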